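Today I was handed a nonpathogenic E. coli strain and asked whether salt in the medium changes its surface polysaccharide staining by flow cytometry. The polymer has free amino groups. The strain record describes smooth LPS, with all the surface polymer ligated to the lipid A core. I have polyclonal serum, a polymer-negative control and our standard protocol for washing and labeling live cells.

How well a surface polysaccharide survives washing depends on its attachment. In deep-rough cells that carry an amino-bearing polymer only as loose capsule, live labeling can be faint and inconsistent, probably because the coat sheds. Dilute formalin before the first wash is useful there.

My strain's polymer is covalently joined to LPS, which holds it in the outer membrane. The amino groups alone give me no reason to fix first, and cells like these stain well alive. I will use the standard protocol.

I will harvest independent cultures from each salt condition at the same growth stage, wash them and match cell numbers. They will get titrated antiserum for an hour in the cold, a wash, and fluorescent secondary for an hour on ice. After the last wash and routine post-fixation, I will acquire everything at the same settings and subtract each secondary-only mean. The polymer-negative strain and preimmune serum will check specificity. I will report the result as antibody binding to surface O antigen.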